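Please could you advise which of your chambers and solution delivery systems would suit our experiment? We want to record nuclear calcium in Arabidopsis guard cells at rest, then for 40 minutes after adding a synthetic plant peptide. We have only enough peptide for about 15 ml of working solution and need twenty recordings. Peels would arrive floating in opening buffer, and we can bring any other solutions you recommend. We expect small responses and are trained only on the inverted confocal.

I would use an open chamber with a coverslip base on the inverted confocal and add the peptide by pipette. You have 750 µl per recording, whereas perfusion at 1 ml/min would exhaust your supply during the first run.

Record in opening buffer made without CaCl₂, since even 20 µM can drive nuclear fluctuations that would hide small responses. Check first that untreated nuclei stay quiet in it for a full run.

1. Stick each peel, cuticle down, to a No. 1.5 glass-bottom dish with a thin film of silicone medical adhesive, inside a silicone well holding about 500 µl.
2. Add 200 µl of full opening buffer and rest it in the light for an hour, covered to limit evaporation.
3. Just before imaging, rinse into 200 µl of calcium-free buffer. Record five minutes of baseline, imaging every five seconds at low laser power. A pinhole of 2 to 3 Airy units reduces sensitivity to drift.
4. Gently add 200 µl of peptide at twice the final concentration in the same buffer, cover and record for 40 minutes. Twenty runs use the equivalent of 8 ml of working solution.

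If the peptide is already at working strength, withdraw all but 50 µl before the baseline and add 450 µl. This gives 90% strength and uses 9 ml. If it needs external calcium, compare peptide plus calcium against calcium alone.

Bring both buffers, matched vehicle, low-binding tubes and 100 mM CaCl₂ for a positive control at 10 mM. Keep everything at room temperature and interleave vehicle runs, since pipetting alone can mimic a small response. Allow about 25 hours of microscope time, plus controls.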